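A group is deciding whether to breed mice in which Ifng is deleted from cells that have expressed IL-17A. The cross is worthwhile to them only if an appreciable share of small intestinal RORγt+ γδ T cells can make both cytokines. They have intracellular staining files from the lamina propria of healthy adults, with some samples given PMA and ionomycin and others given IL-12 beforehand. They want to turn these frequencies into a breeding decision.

None of these samples was given IL-23, although the gated cells belong to a lineage that responds to it. The files will therefore understate the case for the cross.

A cell scores positive only if it is capable, receives an adequate signal and retains its product. Each requirement dictates part of the assay.

Capability depends on Tbet. These cells appear to acquire it while keeping their type 3 identity, including the IL-23 receptor. That plausibly explains which signal is adequate. PMA and ionomycin alone elicit almost no IFN-γ. IL-12 elicits about as many IFN-γ single producers as IL-23 does, but fewer double producers, on which this decision rests. So begin by incubating fresh cells with mouse IL-23 at a final 40 ng/mL for 3 hours in complete medium at 37°C, without a transport inhibitor.

The product must next accumulate inside the cell. Add PMA to 50 ng/mL, ionomycin to 750 ng/mL and monensin as GolgiStop to 1 µL/mL, and continue for 3.5 hours. Wash in cold PBS, stain for viability and surface markers, then fix, permeabilize and stain RORγt, IL-17A and IFN-γ.

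Observed positives also include background, so each preparation needs a monensin-only well. Another with PMA, ionomycin and monensin shows what priming contributes. It follows that:

Inducible percentage = 100 × (IFN-γ+IL-17A+ cells + IFN-γ+IL-17A− cells) / live RORγt+ γδ T cells, minus the monensin-only percentage.

Report each subset with the stimulus, and judge the cross on the double producers. If IFN-γ is missing, verify IL-23 activity and Tbet expression first, since IL-17A staining proves only activation.

The margin over IL-12 is thinly documented, so measure it in a matched well primed at 20 ng/mL. Remember also that the result describes inducible capacity, which does not establish what the cells secrete in the animal.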